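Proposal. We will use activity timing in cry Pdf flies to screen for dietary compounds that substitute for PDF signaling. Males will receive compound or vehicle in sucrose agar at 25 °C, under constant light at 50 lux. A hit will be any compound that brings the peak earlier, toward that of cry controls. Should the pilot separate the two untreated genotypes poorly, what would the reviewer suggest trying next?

Review. The screen defines improvement by a direction, taken from one environmental setting. Where a mutant is sensitive to something that its control tolerates, the setting can determine both the size of the defect and which way it points.

Illumination has that effect here, though nobody knows how. The cry peak is nearly stationary across intensities, whereas cry Pdf flies are late in dim light and early in bright light. A weak pilot could lead you to abandon a usable assay. Even a strong one would not make "earlier" mean "restored", since brighter light alone can move the mutant peak earlier.

I would next map the untreated phenotype, and would preferably do so before screening at all. Run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, with common entrainment and temperature. Score fitted peaks on the second day, as the mutant rhythm lasts only four or five cycles. Repeat this, because exact phases vary among stocks and runs. Then choose a dim and a bright condition that separate the genotypes reliably, and redefine a hit as a compound that moves the peak toward the controls in both, even where that means moving it later.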